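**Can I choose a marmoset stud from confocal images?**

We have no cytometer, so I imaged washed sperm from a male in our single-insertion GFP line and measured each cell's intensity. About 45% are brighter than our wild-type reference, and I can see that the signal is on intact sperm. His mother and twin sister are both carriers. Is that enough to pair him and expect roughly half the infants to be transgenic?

**Best answer:** Confirm his genotype first. A microscope detects protein, just as a cytometer does. Marmoset twins swap blood stem cells, and a carrier's wild-type brother can have glowing sperm without detectable transgene in their DNA. The evidence is thin and comes from cytometry, but imaging cannot tell you where the protein was made either. PCR on blood or fresh skin could simply detect his sister's cells.

Grow fibroblasts from his skin, freeze and thaw them, then culture for at least five more days to clear blood-derived cells. Do the same for his sister, whose treated cells should lack the Y-linked gene SRY. Run GFP PCR on his fibroblasts and sperm, with a host-gene control and known positives and negatives. If results are faint or disagree, repeat with purified sperm.

Two negatives mean you should expect no transgenic infants. Two positives predict 50% from one inherited hemizygous insertion, regardless of your image counts. Genotype the infants with the same culture treatment and check their expression separately.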